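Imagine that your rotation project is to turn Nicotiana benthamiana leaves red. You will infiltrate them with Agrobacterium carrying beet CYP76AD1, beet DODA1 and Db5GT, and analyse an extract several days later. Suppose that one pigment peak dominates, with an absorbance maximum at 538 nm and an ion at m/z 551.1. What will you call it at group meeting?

Call it betanin, and let the gene list tell you why. Naming goes wrong when these leaves receive only the two beet genes and must attach the sugar themselves. Then you get a little betacyanin that is mostly gomphrenin I, an isomer with the same mass and absorbance maximum, and you need retention times against both standards. But your mix includes Db5GT, a betanidin 5-O-glucosyltransferase. With that complete pathway, betanin is the main betacyanin, and usually the only one. So put betanin on your slide and carry on.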